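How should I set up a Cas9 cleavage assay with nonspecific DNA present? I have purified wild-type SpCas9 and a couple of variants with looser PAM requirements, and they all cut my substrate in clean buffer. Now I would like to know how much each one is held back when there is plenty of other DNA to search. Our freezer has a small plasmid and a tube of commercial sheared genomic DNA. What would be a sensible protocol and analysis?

Most people would pick either DNA, add one generous dose and compare normalized rates, reasoning that equal masses carry similar numbers of PAMs and seed matches. However, sheared genomic DNA can be a much stronger inhibitor. Around 0.6 mg/mL, expect either DNA to slow the wild-type fast phase severalfold, but with genomic DNA that phase may cut only about a fifth of the target. Relaxed variants that are very slow in plasmid may give no visible product. Above all, then, give each DNA its own dose series and track how much gets cut.

1. Estimate active enzyme from the endpoint of a one-to-one reaction with target. Half or more may be inactive, leaving less spare enzyme than you think.
2. Try each competitor at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Even the lowest addition of plasmid can slow relaxed variants roughly tenfold. Choose a comparison dose where every enzyme makes measurable product.
3. Combine target and competitor first, then start with ribonucleoprotein. Reasonable final concentrations are 10 nM target and 100 nM enzyme.
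4. Quench samples from a few seconds to about two hours, since a low plateau can come early. If nothing happens, reduce competitor before waiting longer.
5. Fit the fraction of all target cleaved to Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), dropping the second term if it is poorly defined. Report freely fitted amplitudes with the rates, because endpoint normalization erases lost yield. Give detection limits for flat curves.
6. Repeat with another guide, and run a gel shift with catalytically dead enzyme. Less bound target in the presence of competitor supports sequestration.

The reason for the difference is unsettled. Sequence diversity and ragged fragment ends are candidates, while supercoiling seems unlikely. The rough sizes above rest on one plasmid and salmon sperm DNA, so let your pilot decide for your stocks.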